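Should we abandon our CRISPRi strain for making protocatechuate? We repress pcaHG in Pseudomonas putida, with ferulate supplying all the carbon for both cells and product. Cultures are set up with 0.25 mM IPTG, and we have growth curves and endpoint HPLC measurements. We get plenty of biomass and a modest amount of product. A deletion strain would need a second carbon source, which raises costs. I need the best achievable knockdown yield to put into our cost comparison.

Supplying IPTG from the outset is standard practice, but it can weaken a block in the pathway that feeds the culture. Cells with the least repression may outgrow the rest during startup and consume your product. Inducing in early exponential phase can cut minimum growth rate almost twofold further and shift carbon from biomass to intermediate. Test that before costing anything.

1. Grow an exponential preculture without IPTG, wash it, and resuspend at OD600 0.1 in ferulate medium. Plate 180 µL per well, including a non-targeting strain and blanks.
2. Incubate at 30°C with readings every 15 minutes. Your cue is the start of a straight rise in ln(OD), whatever the clock says.
3. Confirm that the expected plateau is more than eight times the current OD, both blank-corrected on the same instrument. This leaves three doublings to deplete existing enzyme. Very stable proteins may require over six.
4. Add 20 µL of 2.5 mM IPTG. Keep water-treated wells and wells induced at inoculation for comparison.
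5. Follow growth for 24 hours or more in total, expecting a delay of around 1.5 doublings before any response.
6. Calculate moving-window slopes of ln(corrected OD). Set the post-induction minimum against the pre-induction rate and the induced control at the same density. A whole-curve fit blurs the slowdown, and final densities can be alike.
7. Verify that glucose restores growth, which argues against general toxicity. If neither schedule gives a clear defect, increase dCas9 expression.

Then repeat both schedules in flasks, timing the later dose from the flask's own curve. Measure moles of protocatechuate formed per mole of ferulate consumed, and use the better yield in your costing.

That direct check matters because the evidence covers just one guide in a leaky IPTG system, and the mechanism is unconfirmed. Do not assume that halving growth rate doubles yield.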